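To follow crosslinking in gels of silk and tissue matrix, researchers watch fluorescence rise. However, the matrix glows too, and its glow drops once the crosslinking reagents are added, possibly through oxidation. Crosslinking therefore reads low, and matrix-only wells given the same reagents are needed to expose the loss.

In general, a detector reports everything in its channel, and the unwanted share need not be constant.

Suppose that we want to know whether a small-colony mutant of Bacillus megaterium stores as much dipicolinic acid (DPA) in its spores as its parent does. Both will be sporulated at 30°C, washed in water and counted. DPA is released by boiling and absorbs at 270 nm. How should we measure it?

An extract is also a mixture. DPA corresponds to the crosslinks, and released nucleotides and proteins to the matrix. Their contribution, though, would push the estimate upward, and it may differ between preparations, so no shared correction will serve.

Clostridium difficile spores with negligible DPA can absorb strongly at 270 nm without being boiled. Whether B. megaterium does so needs checking, and until then equal boiled readings against buffer cannot establish equal DPA.

Divide every preparation into two 1 ml aliquots of about 2 × 10^7 spores. Boil one for an hour, keep the other at 37°C, and pellet both. Report both absorbances and their difference. Confirm that difference by terbium fluorescence, exciting at 270 nm and reading at 545 nm against DPA standards.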